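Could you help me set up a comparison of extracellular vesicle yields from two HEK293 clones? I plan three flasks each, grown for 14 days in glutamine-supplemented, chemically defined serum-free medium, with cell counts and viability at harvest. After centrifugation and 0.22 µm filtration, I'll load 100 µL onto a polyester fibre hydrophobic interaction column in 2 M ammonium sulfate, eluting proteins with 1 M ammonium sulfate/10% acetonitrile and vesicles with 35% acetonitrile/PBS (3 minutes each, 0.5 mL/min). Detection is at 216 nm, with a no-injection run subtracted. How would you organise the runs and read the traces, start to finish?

Vesicles in the harvest reflect 14 days of release minus reuptake and breakdown. Dying cells add membrane fragments that can pass the filter and co-elute. A few points of viability difference should matter little against a large yield difference, but 90% versus 60% could create one. Centrifugation and filtration remove larger vesicles, so identical handling compares the small-particle fraction.

Could medium ingredients supply the final peak? A no-injection run corrects only the solvent background. However, salts, glutamine and most nutrients pass through, while the intermediate wash removes most soluble protein and moderately hydrophobic compounds. There are no serum lipoproteins, and poloxamer, if present, absorbs weakly at 216 nm. The medium contribution is therefore probably small, as one injection of cell-free medium can confirm.

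The plan is workable. Equilibrate, run the no-injection and medium blanks, then inject the six harvests in triplicate, alternating clones and re-equilibrating each time. Intersperse blanks for carryover and a pooled sample for drift, and dilute that pool serially to confirm linearity. After subtraction, expect flow-through, a protein peak and the vesicle peak at 35% acetonitrile. Integrate the last over a fixed window, deduct any medium signal, and average by flask. Report relative yield as area per millilitre and per viable cell, alongside viability.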